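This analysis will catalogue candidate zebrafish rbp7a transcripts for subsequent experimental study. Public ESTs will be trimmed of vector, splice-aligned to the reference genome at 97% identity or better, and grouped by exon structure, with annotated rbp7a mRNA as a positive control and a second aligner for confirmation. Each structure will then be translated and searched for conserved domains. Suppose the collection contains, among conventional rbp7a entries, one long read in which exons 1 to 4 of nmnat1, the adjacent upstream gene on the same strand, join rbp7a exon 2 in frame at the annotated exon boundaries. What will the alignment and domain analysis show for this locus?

A spliced aligner places each read on the genome independently, opening gaps at introns, and grouping by exon structure preserves a distinct structure even when only one read supports it. A lone read could record a rare splicing accident, but that bears on how often fish make the transcript and does not alter its alignment or its standing as a candidate. A cloning chimera is unlikely, since random joining would hardly link neighbouring genes exactly at their splice sites.

The locus will therefore show two kinds of transcript. Conventional entries will match the control mRNA and encode a cellular retinol-binding protein of the lipocalin/fatty-acid-binding fold. The long read will span both genes with either aligner, joining nmnat1 exon 4 to rbp7a exon 2 and skipping rbp7a exon 1. Its single reading frame will give an N-terminal match to the NMN adenylyltransferase domain and a C-terminal match to the retinol-binding domain, each covering the portion encoded by the retained exons. It will be catalogued as a candidate nmnat1-rbp7a fusion transcript supported by one EST.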